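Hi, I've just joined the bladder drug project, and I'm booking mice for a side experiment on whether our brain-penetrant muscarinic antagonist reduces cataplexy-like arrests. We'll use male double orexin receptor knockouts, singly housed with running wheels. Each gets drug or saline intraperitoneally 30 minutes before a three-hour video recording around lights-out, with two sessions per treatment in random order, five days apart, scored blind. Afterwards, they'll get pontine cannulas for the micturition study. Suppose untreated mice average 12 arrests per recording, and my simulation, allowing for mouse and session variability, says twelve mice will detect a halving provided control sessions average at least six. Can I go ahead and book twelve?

Your figure of twelve arrests describes untreated mice, whereas the control sessions follow restraint and a saline injection. That is the main gap to examine, because handling could temporarily suppress arrests. However, the mouse has 30 minutes to recover and then three hours on camera. With evenly spread events, falling below six would take the equivalent of complete suppression until two hours after injection. That is a lot to expect from a brief needle stick, and arrests should concentrate after lights-out, when wheel running encourages them and the injection has receded further.

In drug sessions, the antagonist has a conventional interval to reach the brain before recording starts. Fading exposure could reduce its average effect, but that concerns whether it achieves a halving, not whether twelve mice can detect one. Arrests on video can also be confused with sudden sleep, but your endpoint is appropriately called cataplexy-like, and blind scoring keeps expectations from deciding the ambiguous episodes.

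Each mouse then waits five days, which should be ample washout for an ordinary reversible antagonist. Habituation to handling may shift counts across the four sessions, but random order prevents that from systematically favouring either treatment. Some mice will arrest much more often than others, yet each serves as its own control, and your simulation already includes both mouse and session variability.

Finally come the pontine cannulas. These could disturb circuitry governing muscle atonia, and surgery could cost you animals, but every arrest recording will be complete by then. Neither can affect this comparison.

Yes, book twelve and run the design as written. I am fairly confident that saline sessions will average above six arrests, since your baseline leaves a twofold margin for any effect of the injection.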